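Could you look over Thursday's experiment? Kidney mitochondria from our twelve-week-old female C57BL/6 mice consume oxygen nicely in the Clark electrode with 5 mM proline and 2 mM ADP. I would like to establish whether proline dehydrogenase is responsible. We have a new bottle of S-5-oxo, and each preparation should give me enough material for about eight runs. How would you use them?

Adding S-5-oxo and looking for a drop risks a false negative. At 10 mM it slows proline respiration in mouse liver mitochondria, yet barely affects kidney.

Use tetrahydro-2-furoic acid (THFA), which inhibits both. Run vehicle and 2, 5 and 10 mM THFA in duplicate, keeping proline at 5 mM without other respiratory substrates. A dose-dependent decline supports proline dehydrogenase involvement even if S-5-oxo does nothing. Evidence for this tissue difference comes from one laboratory, so if you try your bottle later, include liver mitochondria as a positive control.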